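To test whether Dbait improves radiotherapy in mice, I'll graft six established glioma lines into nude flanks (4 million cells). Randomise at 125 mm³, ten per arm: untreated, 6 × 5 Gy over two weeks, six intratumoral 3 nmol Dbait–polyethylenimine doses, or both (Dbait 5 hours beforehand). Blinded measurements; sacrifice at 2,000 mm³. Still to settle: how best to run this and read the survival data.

Run all four arms concurrently for each line, and make combination versus radiotherapy alone the primary comparison. Give the arms without Dbait matched injections of polyethylenimine carrying inactive oligonucleotide, so needle injury and carrier effects are shared.

Measure tumours three times weekly, recording weight and skin reactions. Plot Kaplan–Meier curves from randomisation to 2,000 mm³, counting tumour-related welfare culls as events and censoring mice remaining at a preset end date. Use a log-rank test stratified by line, then report each line's hazard ratio and confidence interval.

Stratifying matters because baseline growth differs, and ten mice per arm reliably detects only large effects within one line. Longer survival with the combination shows added benefit, though not necessarily synergy.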